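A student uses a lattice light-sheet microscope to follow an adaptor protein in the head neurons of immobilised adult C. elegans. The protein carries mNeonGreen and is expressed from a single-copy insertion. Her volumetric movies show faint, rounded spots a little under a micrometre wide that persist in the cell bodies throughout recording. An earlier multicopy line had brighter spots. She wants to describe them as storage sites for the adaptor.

**Question 1. Does seeing the spots at single copy establish that the adaptor forms them?**

It does not. Despite being monomeric in vitro, mNeonGreen alone can make largely immobile foci of this size in worm neurons. Reducing the copy number weakens them without abolishing them, and changing the tagged terminus may also preserve them. A better microscope simply records them more clearly.

**Question 2. Which two strains should she make next?**

She needs one expressing only mNeonGreen, matched for promoter, level, neurons and age, so that she can compare spot size and frequency in unsaturated volumes. She also needs the adaptor fused to mEYFP, with A206K confirmed, at similar expression. That tag stays diffuse by itself, whereas ordinary EYFP and mCherry can form foci.

**Question 3. When can she believe the localisation?**

The spots should persist with mEYFP at near-native levels, be missing from the matching tag-only animals and agree with a marker or antibody. Meanwhile, she should call them possible tag aggregates. Evidence for this artefact is thin and does not cover fusions, so her spots may yet prove real.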